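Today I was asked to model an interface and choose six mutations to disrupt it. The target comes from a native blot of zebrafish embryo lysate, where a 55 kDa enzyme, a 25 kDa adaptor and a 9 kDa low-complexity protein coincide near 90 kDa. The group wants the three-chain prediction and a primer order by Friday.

My mutations are wasted if that band is no trimer. The small chain looks disordered, so the true trimer could run much higher, leaving enzyme–adaptor overlapping with small-chain oligomers. Before ordering, I will run dilutions of each purified protein, plus verified pairs and trimer, beside lysate and blot whole lanes. These proteins are soluble, so lipid and detergent matching is unnecessary. Findings elsewhere are mixed, which means my own gel must decide. I will model only the combination whose standard matches the band and whose members co-precipitate.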